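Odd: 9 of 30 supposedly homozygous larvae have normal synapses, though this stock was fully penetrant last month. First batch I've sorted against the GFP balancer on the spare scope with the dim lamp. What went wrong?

Most likely those nine are heterozygotes whose balancer GFP you missed under the dim lamp. The change of scope fits, and a recessive mutation over the balancer would give exactly those normal synapses.

The quickest check is to sort a new batch on the spare scope, then look at the supposed negatives on your usual one. If some glow, you have your answer. For the existing larvae, look for balancer GFP in the preps if it survived fixation, stain with anti-GFP, or genotype leftover tissue by PCR. Test all 30 blind if you can, and don't drop the nine just because they look normal. If you can't verify genotypes, repeat the batch.

From now on, sort on the good scope. If you must use the spare, darken the room, rinse off the autofluorescent food, keep a known GFP-positive larva in view, and have the bulb and alignment checked. For flies, a balancer carrying Tubby lets you sort without fluorescence.

If the normal larvae really lack GFP, genotype them for the mutation. A wild-type allele points to contamination or recombination with the balancer, so rebuild from single verified animals or a backup stock. Only if they prove homozygous would I look at temperature, larval stage or a modifier, and full penetrance a month ago makes a modifier unlikely.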